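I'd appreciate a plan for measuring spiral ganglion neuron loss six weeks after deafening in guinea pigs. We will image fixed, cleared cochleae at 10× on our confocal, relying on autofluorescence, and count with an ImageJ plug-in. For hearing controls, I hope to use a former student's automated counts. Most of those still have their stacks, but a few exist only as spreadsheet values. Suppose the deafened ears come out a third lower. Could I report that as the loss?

You first need to know that both groups were counted alike. The ITCN plug-in has two downloads, and in your preparation the one from the ImageJ website counts about 1.6 times as many neurons as a person, on average. Using it for the controls alone could produce a gap as large as you describe.

1. Install the version from the Center for Bio-Image Informatics at UC Santa Barbara and set the threshold to 0.1. This gives whole-cochlea averages close to manual counts.

2. Trace the student's version and threshold through their notes or installation. The Santa Barbara dialog has a threshold field, and the overcounting one shows none.

3. Count the deafened ears. With your objective, it is workable to take cells exceeding 17 µm in diameter and lying 8.5 pixels or more apart. Adapt the pixel value to your image scale.

4. Keep any control counts already made with Santa Barbara at 0.1 as they are. If they came from the other download, recount every surviving stack.

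5. Before salvaging spreadsheet-only values from that other download, check for inflation. Pick areas from the student's surviving images, covering different animals and turns, and have them counted manually by someone blind to the old results. Divide each old automated count by its manual partner. Ratios consistently well above 1 show that the old counts are too high.

6. If they are, the first thing to try for ears without images is multiplying the whole-cochlea mean by about 0.63, to approximate a count at 0.1. Mark these as rough estimates, since it isn't established that the factor carries over to other datasets. Don't use it to compare turns, where it varies from around 0.5 to 0.7.

7. Calculate the loss from the whole-cochlea means obtained with Santa Barbara at 0.1, show any converted estimates separately, and state the version and threshold alongside your result.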